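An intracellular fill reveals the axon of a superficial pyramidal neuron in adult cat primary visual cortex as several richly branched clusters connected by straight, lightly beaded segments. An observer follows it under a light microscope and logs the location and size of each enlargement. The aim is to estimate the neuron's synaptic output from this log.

An enlargement enters the log because of its outline. It may be a synaptic bouton, or it may be a bulge containing mitochondria and no vesicles. Let it contribute one synapse with probability p and none otherwise. Summing over N enlargements gives an expected synapse number of S = Np.

Taking the count at face value sets p to 1 everywhere. That is nearly true in clusters, but on connecting segments almost half the enlargements are of the nonsynaptic kind. A single average p would depend on each axon's mix of the two compartments, so the sum must be split:

S ≈ 1 × N(cluster) + 0.55 × N(connecting).

The raw count therefore exceeds S by 0.45 × N(connecting). This excess barely affects a total dominated by clusters, yet it nearly doubles the apparent output between them.

Substitute 0.4 and 0.7 for 0.55 to obtain a working range. The coefficient is only loosely established and probably depends on the smallest enlargement counted. To test it, sample all logged sizes in several cells by serial electron microscopy, keeping nonsynaptic enlargements in the denominator.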